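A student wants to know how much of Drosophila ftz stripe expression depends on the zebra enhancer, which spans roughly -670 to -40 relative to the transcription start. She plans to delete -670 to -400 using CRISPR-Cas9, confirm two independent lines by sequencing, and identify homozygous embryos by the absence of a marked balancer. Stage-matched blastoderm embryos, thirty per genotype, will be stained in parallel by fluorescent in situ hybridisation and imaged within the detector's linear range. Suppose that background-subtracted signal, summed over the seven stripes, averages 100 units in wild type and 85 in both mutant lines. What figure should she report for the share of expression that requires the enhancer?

The obvious calculation is (100 − 85)/100, which suggests that 15% of stripe expression requires the zebra enhancer. Agreement between two sequenced lines, with matched staging and linear imaging, makes the reduction itself credible.

That calculation only measures dependence on the enhancer if the deletion abolishes its activity, so we should ask what is left beside the promoter. The enhancer runs from about -670 to -40, a length of roughly 630 bp. Deleting -670 to -400 removes 270 bp and leaves about 360 bp, or 57% of the element, in its normal position. A remnant of a few dozen bases would be unlikely to do much, but 360 bp is as long as some complete enhancers. The zebra element has activator and repressor sites spread along its length, so the remaining portion could well drive substantial striped transcription.

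The value of 85 therefore fits very different explanations. The enhancer might contribute little, with other ftz regulatory elements supplying most of the expression. Alternatively, it might contribute a great deal, with its proximal portion retaining most of the activity. Both lines carry the same partial deletion, so their agreement cannot separate these possibilities. Nor can she scale the 15% up by the fraction of DNA removed, because regulatory activity is not proportional to length. Even treating 15% as a strict minimum is unsafe, since the remaining sequence includes repressive as well as activating inputs.

She should report that deleting the distal 270 bp of the zebra enhancer lowers summed stripe signal by about 15%, and give no figure for the enhancer as a whole. To obtain that figure, she needs to delete approximately -670 to -40, keeping the TATA box and transcription start intact, and repeat the same measurement.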